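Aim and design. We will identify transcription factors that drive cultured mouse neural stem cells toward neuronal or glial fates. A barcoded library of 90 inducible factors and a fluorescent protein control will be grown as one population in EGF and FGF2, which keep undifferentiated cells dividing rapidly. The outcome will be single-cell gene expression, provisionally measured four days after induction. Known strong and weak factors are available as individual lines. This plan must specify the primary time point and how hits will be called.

Primary time point. Day 4 will be confirmed or replaced before screening. In mouse embryonic stem cells in serum and LIF, many potent factors act within a day, and some then dwindle as net growth falls and death rises, so late sampling finds fewer hits. We suspect that the change of fate itself is responsible. Whether our neural cultures behave similarly will be checked directly.

Pilot. Three strong lines and one weak line will be grown in screening medium with and without inducer. Live counts and a few stem cell and lineage markers will be measured at 24 and 72 hours.

Hit calling. Factors will be scored by transcriptomic distance from controls of the same day, with cell counts reported alongside. Those with too few cells will be recorded as unscored, and early hits that disappear will be retested individually.

Decision rule. If markers shift by 24 hours and the strong lines trail by 72, day 1 will be primary, with day 4 retained for slower responses. Otherwise, day 4 will remain primary.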